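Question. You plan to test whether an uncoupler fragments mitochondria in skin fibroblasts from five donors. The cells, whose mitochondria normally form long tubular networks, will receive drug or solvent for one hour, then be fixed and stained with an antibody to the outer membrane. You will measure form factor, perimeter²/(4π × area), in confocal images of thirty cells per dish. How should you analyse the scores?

Model answer. Uncouplers can dim dyes that depend on membrane potential, but antibody staining avoids that difficulty.

A subtler issue is that a process is being inferred from outlines, and different objects can look alike. Regular bumps on purified septin filaments, for example, resemble protein domains but are probably bacterial lipid. For fragmentation to pass as fusion, mitochondria must start nearly round, scoring close to the minimum of 1, so that budding raises the value. These start as long tubules, which score far higher, and breaking them into short pieces lowers it.

The usual interpretation therefore holds. Average the scores within each cell, then within each donor and condition. Compare the five pairs of donor means, and report the mean difference with its confidence interval. Read a consistent fall as evidence of fragmentation.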